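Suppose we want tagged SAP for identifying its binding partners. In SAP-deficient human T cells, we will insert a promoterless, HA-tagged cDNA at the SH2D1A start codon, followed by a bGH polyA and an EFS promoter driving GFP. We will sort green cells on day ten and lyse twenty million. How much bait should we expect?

Competition from untagged SAP is no concern, since these cells make none. However, the cells are chosen for one product and harvested for another. A marker overstates yield whenever the wanted outcome has requirements that the marker escapes. Pancreatic progenitors grown from stem cells, for example, can display the right identity markers yet give few insulin-making cells.

Here GFP needs only the donor's promoter, whereas the bait needs the native one. Expect almost no bait, and an empty pull-down that could be mistaken for a lack of partners.

On limited evidence, this layout at SH2D1A gives essentially no SAP even with half the cells green. The internal promoter may suppress the native one despite the polyA. Remove EFS and the cDNA's stop codon, and build tagged cDNA, P2A, GFP, WPRE and polyA. This arrangement restores normal expression of untagged SAP. Before scaling up, stain the tagged version and confirm that the SAP-positive and green fractions agree.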